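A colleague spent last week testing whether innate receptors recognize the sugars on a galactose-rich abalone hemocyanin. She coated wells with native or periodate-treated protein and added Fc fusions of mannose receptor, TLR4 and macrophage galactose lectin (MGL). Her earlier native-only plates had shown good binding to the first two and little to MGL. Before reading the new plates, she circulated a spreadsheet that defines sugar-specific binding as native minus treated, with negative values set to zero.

The spreadsheet could erase her most informative result. With abundant galactose and weak native binding, MGL is likely to bind better after oxidation, and her formula would score that as no sugar recognition. Mannose receptor and TLR4 binding should decline.

The treated wells are not blanks. Periodate requires vicinal diols, which 3-substituted galactose and GalNAc lack, and damaging their neighbors may open access to them. That mechanism has not been demonstrated, and not every hemocyanin gains binding, so she should keep the signed change for each receptor and test it.

For the repeat, she needs native protein, a mock reaction, a range of periodate doses and a PNGase F digest. Digestion will probably weaken mannose receptor and TLR4 binding without moving MGL. Should the protein aggregate on denaturation, she can use 130 mM glycine with 2.5 mM EDTA at pH 8.6, heat for 15 minutes at 60 °C, cool, and digest at 37 °C for 24 hours. Calcium must go back in before the assay. A dissociated sample without enzyme belongs alongside, because N-glycan removal can break up oligomers, whereas oxidation tends to join subunits through Schiff bases.

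Next, she should map what remains by applying a varied panel of labeled lectins to coated wells. This avoids relying on amine labeling or gel entry, both of which can fail after oxidation.

An MGL increase then deserves specificity checks. If the other Fc fusions show no rise, and MGL does not bind an oxidized control glycoprotein that it normally ignores, general stickiness is unlikely. She should also reduce remaining aldehydes and confirm inhibition by EDTA and competing sugar in the oxidized wells.

Finally, her report should describe both treatments as incomplete. Even the digest retains O-glycans and any N-glycans with core α1-3 fucose, so leftover binding may still depend on sugar.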